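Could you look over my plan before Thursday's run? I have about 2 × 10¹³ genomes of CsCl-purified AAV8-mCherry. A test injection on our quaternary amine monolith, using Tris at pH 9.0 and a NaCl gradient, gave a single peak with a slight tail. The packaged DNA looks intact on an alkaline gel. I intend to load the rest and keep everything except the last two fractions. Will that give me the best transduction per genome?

Calling that peak uniform could mistake poor resolution for purity. Your buffer has no magnesium, so full capsids with an externalized VP1-unique region would mostly elute within the fractions you intend to keep. Their density and DNA are normal, which lets them pass both CsCl and your gel.

Repeat the test with 10 mM MgCl₂ in both mobile phases, along with 1% sucrose and 0.001% poloxamer 188. Magnesium changes the separation itself, and I wouldn't trust the usual stabilizing 2 mM for AAV8 without testing it. Keep it out of the sample diluent, then elute linearly to around 250 mM NaCl.

Look for a distinct peak after the main one, cut at the valley, and neutralize your fractions right away. Keep the late material out of your pool. To identify it, probe unheated particles with an antibody against the VP1-unique region, alongside a positive control heated to 60°C for 15 minutes.

Don't expect more than about a fifth more activity per genome. Even that is uncertain, so run genome-matched dose curves in your own cells.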